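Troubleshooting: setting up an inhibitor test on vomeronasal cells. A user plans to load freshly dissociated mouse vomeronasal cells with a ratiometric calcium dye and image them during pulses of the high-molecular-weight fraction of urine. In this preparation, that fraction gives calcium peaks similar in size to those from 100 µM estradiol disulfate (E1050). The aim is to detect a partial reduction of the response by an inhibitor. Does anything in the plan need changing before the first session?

Likely concern: The urine stimulus leaves too little signal for a partial block to show.

When it applies: This problem belongs to whole-cell voltage clamp in slices. In adult mice lacking one or both copies of the type 3 InsP3 receptor gene, with high-chloride internals at −70 mV, 1:100 urine evokes only about 3 pA. Responsive apical neurons give several hundred picoamperes with 10 nM E1050, which makes that ligand the first one to try for such recordings.

Whether it applies here: It does not. You are imaging calcium in dissociated cells, and the two stimuli give peaks of similar height. Changing ligand would gain you little signal.

Procedure:

1. Draw a region around each cell, subtract background at each wavelength, and calculate the fluorescence ratio over time.
2. Apply vehicle to reveal flow artifacts. Then apply the urine fraction at least twice, letting calcium return to baseline between pulses.
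3. Select cells that respond to both control pulses, using a threshold fixed in advance. Measure each response as ΔR, the peak ratio minus the preceding baseline.
4. Add the inhibitor alone and check whether it shifts the baseline or fluoresces. Then repeat the stimulus in its presence, with the same pulse length and spacing.
5. Calculate inhibition for each cell as 1 − ΔR(drug)/ΔR(control), which allows for differences in response size between cells.
6. Wash out the inhibitor and stimulate again to confirm recovery. Finish with high potassium to check that the cells are still excitable.
7. Run matched coverslips with the inhibitor's solvent alone, so that ordinary decline over time is not counted as inhibition. Summarize the results by animal as well as by cell.

Action: Keep the high-molecular-weight urine fraction, run the standard sequence, and report the result as a reduction of the calcium response.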